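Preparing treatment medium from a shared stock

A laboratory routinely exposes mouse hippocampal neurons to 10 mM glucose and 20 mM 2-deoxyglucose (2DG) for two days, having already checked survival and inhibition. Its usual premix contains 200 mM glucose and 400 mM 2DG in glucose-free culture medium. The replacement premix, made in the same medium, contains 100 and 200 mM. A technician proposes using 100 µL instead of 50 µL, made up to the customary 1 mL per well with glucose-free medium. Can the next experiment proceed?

Use the replacement as proposed, with the routine controls. The ordinary dilution formula settles the matter: final concentration equals stock concentration multiplied by stock volume, divided by final volume. Glucose comes to 100 × 0.1/1 = 10 mM, and 2DG comes to 200 × 0.1/1 = 20 mM.

Diluting these sugars together becomes a concern when the concentrations bathing the neurons fall. At an unchanged 1:2 ratio, a weaker mixture can kill more cells over two days despite containing less inhibitor, possibly because the remaining glucose flux becomes inadequate. Had the technician kept the old 50 µL addition, the cells would have received 5/10 mM, and the earlier survival checks would no longer apply.

Here the doubled addition exactly offsets the weaker stock. The neurons receive the same concentrations in the same volume of the same medium, so no new titration is needed. Combine 100 µL of premix with 900 µL of glucose-free medium for each well, and give control wells 10 mM glucose with 20 mM mannitol as usual.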